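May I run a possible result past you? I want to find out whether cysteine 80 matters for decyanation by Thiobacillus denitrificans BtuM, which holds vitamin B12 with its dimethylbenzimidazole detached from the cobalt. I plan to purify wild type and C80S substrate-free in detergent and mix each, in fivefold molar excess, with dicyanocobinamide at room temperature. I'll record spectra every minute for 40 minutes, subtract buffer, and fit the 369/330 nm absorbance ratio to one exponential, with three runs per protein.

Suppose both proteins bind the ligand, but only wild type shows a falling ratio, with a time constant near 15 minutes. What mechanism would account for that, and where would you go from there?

The simplest mechanism is that the Cys80 thiolate attacks the cobalt and displaces cyanide, possibly with reduction to cobalt(II). Serine leaves the binding pocket intact but is a much poorer ligand and cannot supply an electron, so C80S binds without reacting. The falling ratio fits loss of the dicyano band near 369 nm as a sulfur-bound or reduced product forms.

Could cobinamide be reporting different chemistry from B12? It lacks the dimethylbenzimidazole arm, which would matter if that base stayed on the cobalt in the protein. BtuM holds it detached, though, so cobinamide is a good mimic of the bound state. Its second cyanide may alter the rate, but both proteins receive the same ligand, and the dependence on Cys80 stands.

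With protein in fivefold excess, you are watching a single turnover. Provided binding is fast, the 15-minute time constant describes conversion within the complex, with a half-life of roughly 10 minutes. Your 40-minute recording would cover a little over 90% of the change, enough for a reasonable fit.

Next I'd measure released cyanide directly and use EPR to distinguish paramagnetic cobalt(II) from a cobalt(III) thiolate. Varying the protein concentration would show whether binding contributes to the rate. Then I'd compare wild type and C80S in a B12-dependent growth assay, using an E. coli strain lacking its own inner-membrane B12 transporter, to learn whether this chemistry is needed for uptake.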